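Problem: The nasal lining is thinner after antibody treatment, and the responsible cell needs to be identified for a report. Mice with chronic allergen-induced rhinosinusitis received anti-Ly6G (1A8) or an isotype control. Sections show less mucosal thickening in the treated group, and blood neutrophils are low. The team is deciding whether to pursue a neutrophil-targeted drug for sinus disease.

Calling the thickening neutrophil-dependent now could send the drug program after the wrong cell. Eosinophils at allergic sites may also carry Ly6G and decline under 1A8. Support comes mainly from a small amount of lung work, so establish whether it applies in your nasal tissue.

Diagnosis: The essential check is whether tissue eosinophils fell.

1. Take mucosa from allergen-exposed mice that have had no 1A8, and compare eosinophil Ly6G staining with a fluorescence-minus-one sample. Weak expression is easily overlooked, and unchallenged mice are an unreliable substitute.
2. Remove Ly6G from the gating scheme. Bound antibody makes surviving neutrophils look negative, while excluding positive events throws away susceptible eosinophils. Among CD11b-positive cells, find eosinophils by strong Siglec-F and high side scatter, and neutrophils by intermediate Ly6C and lower scatter. Inspect sorted cells on cytospins, especially as some nasal neutrophils express Siglec-F.
3. Determine absolute numbers of both populations and of CD4 T cells. Express each percent loss as 100 × (1 − treated count / isotype count).

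Remedy: Where eosinophils are reduced, repeat the experiment with additional anti-CCR3 and matching isotype groups. Accept the comparison only if anti-CCR3 preserves neutrophils and lowers eosinophils at least as far as 1A8 does.

Interpretation: Neutrophils remain a supported target when 1A8 works without eosinophil loss, or when removing eosinophils alone leaves the thickening intact. When both antibodies work, eosinophils might explain everything, and giving 1A8 to animals that already lack them can expose an independent neutrophil effect. When neither works in the repeat, neither population seems necessary at that level of removal, so investigate CD4 T cells and IL-13.

Reporting: Pending these checks, state that anti-Ly6G reduced thickening, implicating cells that may include neutrophils and eosinophils. Lower eosinophil numbers alone cannot show whether the antibody removed them or whether they needed neutrophils to enter the tissue.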